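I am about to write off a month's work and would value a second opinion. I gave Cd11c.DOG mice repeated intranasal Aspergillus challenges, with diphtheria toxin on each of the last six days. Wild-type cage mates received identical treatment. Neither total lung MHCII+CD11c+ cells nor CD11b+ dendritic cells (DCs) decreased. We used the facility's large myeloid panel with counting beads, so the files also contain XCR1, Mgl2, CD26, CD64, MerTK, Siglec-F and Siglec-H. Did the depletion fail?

Regate your files and judge depletion on XCR1+ cDC1s and Mgl2+ cDC2s before discarding anything. With this regimen, CD64+ inflammatory DCs can outnumber their control counterparts enough to make up the entire conventional DC deficit. Both broad counts can therefore stay flat in a successful experiment.

First, remove macrophages using MerTK, Siglec-F and CD64 in combination. Dropping all CD64+ events would throw away the expanding DCs.

Next, gate cDC1s and divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ cells. Identify Mgl2+ cells within the cDC2s, setting the boundary on challenged controls because inflammatory DCs can stain weakly.

For each subset, plot numbers and proportions, and calculate depletion as 1 − (mean transgenic count / mean wild-type count). See whether inflammatory gains balance conventional losses.

Finally, confirm that plasmacytoid DCs and alveolar macrophages fell alongside cDC1s. Suspect failure if these persist. Otherwise, report altered DC composition with fewer alveolar macrophages. Evidence for the offset covers only one strain, model and time point, so let your own subset counts decide.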